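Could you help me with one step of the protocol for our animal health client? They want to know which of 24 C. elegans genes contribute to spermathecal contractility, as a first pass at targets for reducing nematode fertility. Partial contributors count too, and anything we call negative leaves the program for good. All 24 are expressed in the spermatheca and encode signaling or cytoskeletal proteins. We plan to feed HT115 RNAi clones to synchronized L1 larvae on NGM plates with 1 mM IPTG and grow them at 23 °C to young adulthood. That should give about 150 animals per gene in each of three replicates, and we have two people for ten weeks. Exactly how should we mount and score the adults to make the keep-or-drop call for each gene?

Your quickest option is to mount adults once and count occupied spermathecae, which would catch severe trapping. However, occupancy reflects both transit time and ovulation frequency. Assuming a 4-minute transit every 20 minutes, it is 4/20 = 20%. A knockdown that slows transit to 6 minutes and ovulation to every 30 also gives 6/30 = 20%. Signaling and cytoskeletal genes could plausibly affect both, so even 450 animals could yield a permanent false negative. Brood counts would not isolate contractility either.

Filming avoids that ambiguity if you can afford it. With 24 genes and two controls, 18 recordings each at an assumed 30 minutes take 26 × 18 × 0.5 = 234 hours, against 10 × 40 = 400 working hours on one microscope. If recordings take twice as long, you would need to film several animals per pad in parallel.

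Assuming 30% variation between animals, the standard error of a difference is 30% × √(2/18) = 10%, so you could reliably detect changes near 30%. Greater variation would weaken that, so a nonsignificant result cannot justify dropping a gene.

I would therefore film every gene. Mount live young adults in M9 with 0.1 µm polystyrene beads on 5 to 10% agarose pads, without azide, and seal the coverslip. Record the first ovulation by DIC at one frame per second at 23 °C, using six animals per replicate alongside empty-vector and plc-1 controls. Score blind for entry time, dwell time, exit time, trapping, reversal and oocyte severing, counting unfinished transits as delays.

Keep any gene with a reproducible defect, including faster transit. Drop one only if its confidence intervals exclude the smallest effect your client values and you have confirmed knockdown, since feeding RNAi may be incomplete. Everything else stays unresolved. I am fairly confident this will catch moderate contributors that snapshots miss, but much less sure about subtle ones.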